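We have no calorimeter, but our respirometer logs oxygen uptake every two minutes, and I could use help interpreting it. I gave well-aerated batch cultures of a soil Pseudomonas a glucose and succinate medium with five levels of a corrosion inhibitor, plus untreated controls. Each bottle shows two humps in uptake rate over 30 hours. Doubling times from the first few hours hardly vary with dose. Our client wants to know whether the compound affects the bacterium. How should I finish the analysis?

Those doubling times cannot clear the compound. They say nothing about the second hump, and they blend maximal rate with nutrient affinity, whose changes can cancel. Borrow an analysis from calorimetry, letting oxygen stand in for heat.

1. Plot uptake rate P against cumulative oxygen consumed H, which removes lags.
2. Treat the humps as consecutive phases, without resetting H. Omit the transition and tail.
3. Fit each with P = r0·H·(H0 − H)/(H0 − H + Hf). Here r0 is maximal rate, H0 is extrapolated consumption at exhaustion, and larger Hf means lower apparent affinity. Add any appreciable inoculum's oxygen equivalent to the leading H.
4. For matching phases, calculate x = Hf,control/(Hf,control + Hf,dose) and y = x·r0,dose/r0,control.
5. Plot and report both. From the control at (0.5, 0.5), straight down means lower maximal rate, toward the origin means lower affinity, and sideways means compensation.

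Skip phases peaking before H0/2, and distrust the separate parameters near that boundary. This transfer assumes oxygen use tracks biomass within each phase, so check it against biomass samples from parallel bottles.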